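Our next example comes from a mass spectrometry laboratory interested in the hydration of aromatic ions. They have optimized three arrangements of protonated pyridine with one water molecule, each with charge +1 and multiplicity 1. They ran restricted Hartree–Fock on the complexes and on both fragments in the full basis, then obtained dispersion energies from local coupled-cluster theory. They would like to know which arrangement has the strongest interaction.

Most of you would subtract the restricted fragment energies from that of the complex and add the dispersion, and here you would be right.

Recall when this scheme, HFLD, calls for more thought. With unpaired electrons, unrestricted and restricted determinants give different energies. Only the dispersion step needs the restricted one, so for an aromatic radical cation we would take the reference interaction energy from unrestricted Hartree–Fock, unless we found strong spin contamination.

Now look at how this ion got its charge. Pyridine gained a proton and kept all its electrons paired. The ion, the water and the complex are ordinary closed-shell singlets. There is no unpaired electron to polarize the others, and so there is no open-shell reference to choose.

We go ahead with the restricted Hartree–Fock (RHF) energies already in hand:

ΔE_int = E_RHF(complex) − E_RHF(ion) − E_RHF(water) + E_disp.

The fragments were computed in the full basis, so the counterpoise correction is included. Evaluate this for all three arrangements, and the most negative value identifies the strongest interaction.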